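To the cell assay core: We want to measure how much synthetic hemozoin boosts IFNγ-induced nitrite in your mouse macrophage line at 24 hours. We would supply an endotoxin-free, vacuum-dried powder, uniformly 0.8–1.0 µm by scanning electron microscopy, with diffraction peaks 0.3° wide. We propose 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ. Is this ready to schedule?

Reply: Endotoxin is the usual concern with submitted powders, but yours is free of it.

You are dosing a solid by weight, and since cells meet only its surface, equal weights can act differently when one is more finely divided. That is probably why nanocrystalline hemozoin boosts nitric oxide about threefold where parasite-sized crystals give twofold. For that inflation to arise, though, the powder must consist of tiny crystallites. These would appear as irregular aggregates with peaks near 0.8° wide, and your specifications exclude both. Natural pigment can be more stimulatory than synthetic material, but your question concerns only the synthetic crystals.

Your batch is parasite-sized, so dosing by mass is appropriate and we can go ahead. We will run the three doses as written, read nitrite at 24 hours, and divide each value for crystals plus IFNγ by the value for IFNγ alone.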